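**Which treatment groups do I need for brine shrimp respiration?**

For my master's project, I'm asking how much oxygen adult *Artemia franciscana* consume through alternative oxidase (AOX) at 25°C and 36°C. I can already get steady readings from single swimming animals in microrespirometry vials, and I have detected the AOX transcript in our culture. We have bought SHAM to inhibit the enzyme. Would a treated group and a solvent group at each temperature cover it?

**Best answer:** You need four groups per temperature, because the informative comparison is what SHAM removes while cyanide blocks the main pathway.

With only two, you must assume that SHAM changes nothing except AOX. But an intact, unstressed animal given several millimolar SHAM or cyanide alone may consume something like twice or three times as much oxygen. A stressed one may show no change or a fall. Solvent minus SHAM could therefore suggest that heat switches AOX on when it does nothing of the kind. Not all labs see this, and it may not apply to your species or dose, so look for it in the single-drug groups.

**First, choose doses.** Try a range of SHAM concentrations with and without KCN, and take the lowest at which suppression of cyanide-resistant respiration levels off. Whole shrimp may need more than isolated mitochondria. Get cyanide safety training before starting.

**Next, run the groups.** Use solvent, SHAM, KCN and KCN + SHAM, with around ten shrimp apiece. Hold solvent concentration, pH and exposure time constant. Give each treatment shrimp-free vials, though these won't reveal reactions that require tissue.

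**Then analyze the rates.** Fit `rate ~ treatment * temperature + mass + run_date`, and state each drug's signed change from solvent at the same temperature. Your main result is:

**Apparent AOX capacity = rate(KCN) − rate(KCN + SHAM)**

Report the second term separately as residual consumption.

**Finally, check the interpretation.** Percentages are invalid if either drug raises the rate or their individual reductions greatly exceed 100% when added. If SHAM causes a rise, test whether catalase blunts it, which would suggest peroxide production. Score swimming responses and oxidative damage even if respiration looks unchanged.

In your thesis, explain that capacity can exceed the control rate and needs a second inhibitor or knockout to tie it firmly to AOX. Normal AOX flux can only be established with oxygen isotope discrimination.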